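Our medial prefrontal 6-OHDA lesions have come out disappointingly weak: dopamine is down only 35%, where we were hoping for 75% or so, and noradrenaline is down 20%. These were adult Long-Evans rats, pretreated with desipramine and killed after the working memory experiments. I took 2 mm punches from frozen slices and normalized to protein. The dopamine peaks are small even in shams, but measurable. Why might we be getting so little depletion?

My first suspicion is that the measurement understates the original lesion, through sampling or recovery during testing, though weak toxin could give the same result.

- The punches may include spared tissue. A 2 mm punch is wide for medial prefrontal cortex, and even a sliver of striatum or accumbens adds considerable dopamine, although your small sham peaks argue against much of that. Try 1 mm punches centered on the tracks.
- Surviving fibers may have recovered over the weeks of testing. If so, start testing sooner or make a broader lesion.
- Too little active toxin may have arrived. A typical starting point is 4 µg free base in 1 µl per site, at two sites per side. Make it fresh in 0.1% ascorbate, keep it cold and dark, discard it if pink, and verify flow.
- Small peaks may include background that hides depletion. Check blanks and standards down to a tenth of sham levels, and homogenize in less volume.

The quickest test is a few lesioned rats and shams killed at two weeks, using fresh toxin and tighter punches. Strong depletion means the surgery works, and a later group will reveal any recovery. If it's still weak, add sites before raising the concentration. Keep the desipramine about 30 minutes beforehand, since a 20% noradrenaline loss is reasonable protection.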